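A calculation's internal checks can't measure uncertainty from choices that never change. Chemists meet this when they classify rings in excited molecules by calculated magnetic shielding. One popular method makes small fused rings look too antiaromatic beside a more elaborate one, for unsettled reasons, even when its own diagnostics look healthy. A borderline ring's label depends on the method.

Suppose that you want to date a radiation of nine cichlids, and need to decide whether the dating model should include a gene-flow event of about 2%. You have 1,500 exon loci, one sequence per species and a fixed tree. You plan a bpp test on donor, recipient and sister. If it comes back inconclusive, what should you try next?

Longer chains would keep the same species and model, and so conceal any dependence on them. Your weak event is the borderline ring, and your triplet is the method. Its verdict could look settled and mislead your dating. Unlike the chemists, though, you have no known direction of error.

Limited evidence shows that single-sequence support for weak introgression can appear or disappear with the species and other events included. Ask us to queue all nine species first, allowing days per run. Add other triplets and sets of about five, fitting the larger sets with and without major gene flow elsewhere. Accept the event only if Bayes factors exceed 100 throughout. If verdicts conflict, record it as unresolved.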